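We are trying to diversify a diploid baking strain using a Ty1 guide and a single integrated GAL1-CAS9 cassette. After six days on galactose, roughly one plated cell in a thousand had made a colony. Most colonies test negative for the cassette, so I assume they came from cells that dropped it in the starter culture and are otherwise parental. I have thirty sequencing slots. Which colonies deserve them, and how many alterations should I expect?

Colonies like yours probably arise after cutting has begun. Breaks at Ty1 rearrange the genome and sharply increase both loss of heterozygosity and aneuploidy, sometimes removing the lone cassette. Such a cell stops cutting and grows with the changes it already has, while its neighbors mostly die. A negative test therefore does not imply a parental genome.

Expect around three alterations per colony, not counting aneuploidy, with about half being rearrangements. That is also what a short pulse yields.

Choose colonies at random, regardless of cassette status, and clear the guide plasmid before preparing DNA. Sequence the parent and about ten clones first, because the expected yield is poorly established in other backgrounds and the timing of cassette loss is inferred. Score a paired terminal deletion and duplication as one candidate, and confirm it with long reads. List the selected event that removed CAS9 separately. Do not divide counts by six days, since you don't know how long cutting lasted.

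For your next batch, use two to four hours of galactose followed by glucose, and most cells should survive.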